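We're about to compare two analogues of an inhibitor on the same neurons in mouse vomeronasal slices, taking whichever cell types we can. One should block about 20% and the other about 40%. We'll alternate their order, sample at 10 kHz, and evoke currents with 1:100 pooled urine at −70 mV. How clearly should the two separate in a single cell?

They sound well apart as percentages, but an amplifier registers absolute amounts. If the starting signal is tiny, even a twofold difference in effect can be no bigger than the background scatter, and rankings become unreliable.

Take 3 pA as a typical urine response. Your analogues would leave 2.4 and 1.8 pA, a gap comparable to recording noise. Expect overlapping traces and some cells that rank them backwards, which could persuade you that the compounds are equivalent.

You should do much better with 10 nM 17β-estradiol 3,17-disulfate (E1050), which evokes currents of about 500 pA at −70 mV. The analogues would then leave about 400 and 300 pA. No one has explained this large response, and the supporting data are few, so make sure you can reproduce it first.

The price is screening, because only a small minority of neurons respond. Look in the apical layer using focal 5 s pulses, and establish the recovery interval in vehicle. Amplitudes differ between cells by hundreds of picoamperes, so compare both analogues with each cell's own control, washing out between them.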